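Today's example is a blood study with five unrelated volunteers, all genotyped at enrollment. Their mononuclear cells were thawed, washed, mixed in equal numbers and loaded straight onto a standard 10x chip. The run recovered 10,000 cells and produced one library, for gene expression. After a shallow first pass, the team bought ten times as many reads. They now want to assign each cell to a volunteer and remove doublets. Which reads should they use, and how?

Most people would merge all the reads and run a genotype demultiplexer, and here that is the right choice.

You may hesitate because extra sequencing sometimes harms sample assignment. That happens with sample tags, when HTODemux or GMM-Demux receives very deep tag counts and starts reporting single cells as doublets. But look at how these cells were prepared. Nobody stained them with a tag, so there are no tag counts to threshold. Identity comes from inherited variants in the transcripts, and more reads generally cover more of those variants. We have no reason to thin the data.

First, process both sequencing runs together as one library, so that repeated reads of the same molecule are recognized. Call cell barcodes as you normally would.

Second, prepare the volunteers' genotypes. Make sure they use the same genome build as the alignment, and keep reliable variants that differ among the five people.

Third, give the alignments, barcodes and genotypes to a program such as demuxlet. For every barcode, it weighs the evidence for one donor against the evidence for a pair.

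Fourth, make the routine checks. Each volunteer should contribute roughly a fifth of the singlets. At about 0.8% per thousand recovered cells, we expect 8% doublets overall. Four fifths of those contain two different people, so the program should report something near 6.4%. If it is far off, inspect the genotype file and the level of ambient RNA.

Finally, remove the mixed and ambiguous barcodes and apply the usual expression filters. Two cells from the same volunteer look like one genotype, so an expression-based doublet finder is useful for catching some of the remainder.

The team can then analyze the retained cells using every read it paid for.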